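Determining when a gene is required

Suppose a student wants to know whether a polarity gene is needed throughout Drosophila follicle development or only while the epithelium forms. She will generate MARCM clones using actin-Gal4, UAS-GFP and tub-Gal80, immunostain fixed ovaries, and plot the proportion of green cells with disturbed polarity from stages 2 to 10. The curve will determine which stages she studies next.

A MARCM cell turns green when Gal4 activates GFP, normally after recombination has left it without Gal80. In one set of these stocks, however, apparently leaky expression also appears from stage 6. Non-mutant cells could then dilute the late counts, making a continuing requirement seem to fade.

The mechanism remains unsettled. Gal4 activity may rise beyond what Gal80 can restrain, or Gal80 may become scarce or patchy. The precautions do not depend on which, if either, is correct.

The student should plot stages 2–5 alongside control clones. She should add a later stage only when experimental flies show clones and identically processed flies lacking only FLP, with equal Gal80 dosage, show no green follicle cells. This tests her stocks without identifying a mechanism.

Other late stages call for clones marked by loss of nuclear GFP or RFP. Since injury can remove both marker and other staining, she should dissect gently, pipette only after fixation, seek twin spots, and screen for residual marker, dim nurse cells and condensed DNA with diffuse nuclear signals. She should choose her next experiments using only the points that meet these conditions.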